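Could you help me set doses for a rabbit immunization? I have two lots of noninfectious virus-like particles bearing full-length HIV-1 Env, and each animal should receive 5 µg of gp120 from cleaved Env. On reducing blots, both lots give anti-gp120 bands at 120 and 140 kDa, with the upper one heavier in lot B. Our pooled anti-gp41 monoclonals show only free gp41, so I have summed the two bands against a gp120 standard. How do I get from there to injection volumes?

Hold off on summing, because the 140 kDa band is probably uncleaved gp160. Pooled antibodies can stain free gp41 brightly while missing precursor. Counting that band would leave both groups underdosed, especially group B.

1. Confirm that your strain has the 2F5 epitope, in the membrane-proximal external region of gp41. Probe both lots with 2F5 at 2 µg/ml, beside Env-free particles and a comparable amount of known gp160. Even faint specific staining confined to the upper band supports precursor. A blank counts only if the gp160 control appears.
2. Digest denatured, reduced aliquots completely with PNGase F and detect with anti-gp120. Glycoforms converge near 60 kDa, whereas precursor leaves another product near 90 kDa.
3. If precursor is supported, read only the unsaturated, background-subtracted lower band against your standard. The volume in µl is 5 divided by that concentration in µg/µl.

Record lower/(lower + upper) as each lot's approximate cleaved fraction, since the rabbits will receive precursor too. Evidence for this antibody blind spot is narrow, so let these checks decide for your strain.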